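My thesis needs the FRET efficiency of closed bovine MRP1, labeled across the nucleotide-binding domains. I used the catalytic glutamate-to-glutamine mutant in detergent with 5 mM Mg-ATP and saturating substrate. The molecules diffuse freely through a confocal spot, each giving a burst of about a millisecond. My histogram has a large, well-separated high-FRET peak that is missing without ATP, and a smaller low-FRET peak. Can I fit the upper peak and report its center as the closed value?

You can, and the ordinary fit is the right analysis. This mutant causes trouble when someone needs individual molecules to remain shut for minutes, or interprets the end of every high-FRET stretch as bleaching. Mutant MRP1 reopens after around half a minute, much as wild type does, so it would serve those purposes poorly.

Your molecules are each observed for about a millisecond. Open and closed periods last seconds or longer, so practically no burst contains a transition. All you require is a good supply of closed molecules, which your large ATP-dependent peak already demonstrates. Timing dwells or screening another trap is unnecessary.

Keep ATP and substrate in the sample and select bursts as you normally do. Apply your standard corrections for background, donor leakage, direct acceptor excitation and relative detection efficiency. Fit both populations together so that the lower one does not pull down the estimate. Then report the upper component's center as the closed-state efficiency, with its uncertainty across independent preparations, and state which construct and ligands you used.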